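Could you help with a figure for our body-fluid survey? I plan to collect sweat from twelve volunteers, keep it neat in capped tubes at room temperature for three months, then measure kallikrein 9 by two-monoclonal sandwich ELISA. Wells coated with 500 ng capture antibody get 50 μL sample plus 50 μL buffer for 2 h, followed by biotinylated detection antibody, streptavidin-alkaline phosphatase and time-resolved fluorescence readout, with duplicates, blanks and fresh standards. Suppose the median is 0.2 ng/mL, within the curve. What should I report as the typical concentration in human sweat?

A median within the curve, backed by duplicates, blanks and fresh standards, would ordinarily support reporting about 0.2 ng/mL. Those checks tell you how much recognisable KLK9 is in the tubes on assay day, so the question is how much has survived since collection.

A few days refrigerated or frozen would cause me little concern, but three months at room temperature is a long exposure. Sweat contains active proteases and picks up skin bacteria, and capping the tubes stops neither. It also has little protein to protect a trace analyte from sticking to the walls. Cleavage or unfolding that removes either antibody's epitope abolishes that molecule's signal. These processes push the reading down, probably substantially and by different amounts in different volunteers. Fresh standards share none of that history, so they cannot correct for it.

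You therefore shouldn't report 0.2 ng/mL as the typical concentration in human sweat. It is likely to be an underestimate, and the original value cannot be calculated from it. At most, it describes immunoreactive KLK9 remaining after three months at room temperature.

Since you haven't collected yet, chill the sweat immediately, spin out debris and freeze single-use aliquots in low-binding tubes at −80 °C. Assay a few samples both fresh and after thawing to confirm recovery, then report the median and range for your twelve volunteers. If you have no freezer, assay each sample on the day of collection.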